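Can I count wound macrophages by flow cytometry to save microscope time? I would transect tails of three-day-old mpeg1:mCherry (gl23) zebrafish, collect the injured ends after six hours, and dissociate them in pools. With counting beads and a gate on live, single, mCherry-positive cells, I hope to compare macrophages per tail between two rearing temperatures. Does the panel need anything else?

That gate risks reporting neutrophils as macrophages, because gl23 labels some of them. In images of six-hour tail wounds that include the green neutrophil reporter mpx:GFP (i114), about one labeled cell in seven is a neutrophil showing both colors. That figure comes from intact tails, so treat it as a reason to check your preparation and do not use it as a correction factor.

Cross in i114, and set gates and compensation with nonfluorescent and single-transgenic siblings. After excluding doublets, count red-only (R), green-only (G) and double-positive (D) events. Record D/(R + G + D) at each temperature.

A conventional cytometer cannot show whether green fills a cell or sits in an inclusion, so also take two-channel stacks of wounded siblings from each condition. In single slices, evenly double-colored cells count as neutrophils, while red cells with only green inclusions remain macrophages. This tells you whether your double-positive gate is likely to be taking macrophages with it.

Run the two-color panel, and base your comparison on red-only events checked against those images.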